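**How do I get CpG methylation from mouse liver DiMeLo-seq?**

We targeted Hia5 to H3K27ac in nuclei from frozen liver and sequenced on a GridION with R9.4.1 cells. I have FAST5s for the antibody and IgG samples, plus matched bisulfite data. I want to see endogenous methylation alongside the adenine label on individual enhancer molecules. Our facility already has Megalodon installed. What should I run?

Use Nanopolish for CpGs and make separate, windowed 6mA calls. Megalodon's all-context CpG output becomes unreliable near methylated adenines, which means at your enhancers. Nanopolish's hidden Markov model copes despite knowing nothing about 6mA.

Start with Guppy high-accuracy basecalls and a minimap2 alignment. Run `nanopolish index`, then `nanopolish call-methylation`. Keep only calls whose log-likelihood ratio has an absolute value of at least 1.5. Positive means methylated, and negative means unmethylated.

For the label, nanoHiMe on roughly 50-bp windows is best. Try a stringent log-likelihood cutoff of 32, then adjust it to balance sensitivity against enrichment over IgG within peaks. Your Megalodon installation is still useful here, as averaging its adenine probabilities per window works nearly as well, with its own tuned cutoff. Combine the marks by read ID and position.

This advice rests on limited developer testing on R9.4.1, so verify it against your bisulfite data. Look at correlation and mean signed difference for labelled regions separately from everything else, since good overall agreement can mask bad enhancer calls.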